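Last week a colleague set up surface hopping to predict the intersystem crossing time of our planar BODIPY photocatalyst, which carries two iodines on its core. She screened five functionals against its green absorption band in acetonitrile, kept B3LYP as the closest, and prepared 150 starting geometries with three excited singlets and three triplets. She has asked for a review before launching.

I would hold the launch. These low ππ* states scarcely couple to one another. Their strong spin–orbit partners are iodine lone-pair nπ* states roughly 2 eV higher, whose charge-transfer character leads B3LYP to underestimate them by over 1 eV. Simply adding roots would therefore exaggerate their mixing.

Redo the screen against ADC(2), reaching both iodines' nπ* states and the C–I σ* states. Keep only functionals that place them reasonably, trying M06-2X and Tamm–Dancoff BHLYP first, even if the green band fits worse. Then enlarge the dynamics to cover those states.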